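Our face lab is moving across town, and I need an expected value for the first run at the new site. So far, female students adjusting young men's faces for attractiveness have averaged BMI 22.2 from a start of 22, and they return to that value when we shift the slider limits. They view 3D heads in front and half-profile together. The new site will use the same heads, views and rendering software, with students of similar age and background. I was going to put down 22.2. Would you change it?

I would keep 22.2. Borrowing an earlier optimum goes wrong when the stimulus format changes between the old experiment and the new one. In particular, a figure obtained with frontal photographs tends to fall about one and a half BMI units below one obtained with two-view 3D heads. Your figure already comes from the very display you will use, so adding an allowance would make the forecast too heavy. What changes is the group of raters, and comparable groups generally land close together.

Run the task as before. Average each woman's settings across faces, calculate the group mean and its confidence interval, and estimate the difference from your existing participants with an ordinary two-sample interval. A discrepancy of a couple of tenths would be unremarkable.

There is also no reason to expect the new students to slim the faces, since settings near 22 are usual for this presentation. Your shifted limits have already addressed the possibility that people were merely drifting to the middle of the slider, so you can go ahead.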